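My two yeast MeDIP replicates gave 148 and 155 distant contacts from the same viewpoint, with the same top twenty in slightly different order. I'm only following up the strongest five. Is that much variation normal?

Yes, that's normal, and it's good agreement. Counts of 148 and 155 differ by only about 5%, which you'd expect from weak sites falling on either side of the calling threshold. Sites with similar enrichment also swap ranks through small differences in read sampling and pulldown efficiency. Getting the same top twenty is what matters for your purpose.

Go ahead with the follow-up. I'd rank the sites by their average enrichment over the control across both replicates and take the top five. If fifth and sixth are effectively tied, pick whichever is more interesting biologically or easier to assay.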